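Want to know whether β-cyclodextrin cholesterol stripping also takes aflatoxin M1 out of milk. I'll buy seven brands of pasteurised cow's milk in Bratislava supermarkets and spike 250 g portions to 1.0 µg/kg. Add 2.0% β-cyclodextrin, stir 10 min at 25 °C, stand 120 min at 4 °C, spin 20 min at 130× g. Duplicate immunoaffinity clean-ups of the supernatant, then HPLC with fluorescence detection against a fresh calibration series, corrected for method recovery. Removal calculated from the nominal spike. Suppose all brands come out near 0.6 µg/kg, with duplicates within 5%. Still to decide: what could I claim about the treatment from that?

We start with a nominal 1.0 µg/kg and finish at 0.6, so let's see what could distort that 40% drop. The milk might already contain aflatoxin M1, but the EU limit is 0.05 µg/kg, and retail milk is usually well below it. Even at the limit, removal becomes 0.45/1.05, or 43%. We would need about 0.2 µg/kg of background to reach 50%, which is implausible across seven brands.

Could we lose the toxin without cyclodextrin? It associates with casein, but 130× g won't pellet casein micelles, and little partitions into cream. It is also stable over two cold hours, so handling is unlikely to explain 40%.

Could dissolved cyclodextrin hide it from the assay? The antibody binds far more tightly than cyclodextrin does, so it should capture toxin from those rapidly reversible complexes. Washing then removes the cyclodextrin before fluorescence detection, and we have corrected for ordinary analytical losses.

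We can claim that the treatment removes about 40% of aflatoxin M1 from pasteurised milk spiked at 1.0 µg/kg, consistently across these seven brands. A spiked portion processed without cyclodextrin would confirm how much is due to the additive itself. The remaining 0.6 µg/kg is still twelve times the EU limit, and performance in naturally contaminated milk remains untested.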